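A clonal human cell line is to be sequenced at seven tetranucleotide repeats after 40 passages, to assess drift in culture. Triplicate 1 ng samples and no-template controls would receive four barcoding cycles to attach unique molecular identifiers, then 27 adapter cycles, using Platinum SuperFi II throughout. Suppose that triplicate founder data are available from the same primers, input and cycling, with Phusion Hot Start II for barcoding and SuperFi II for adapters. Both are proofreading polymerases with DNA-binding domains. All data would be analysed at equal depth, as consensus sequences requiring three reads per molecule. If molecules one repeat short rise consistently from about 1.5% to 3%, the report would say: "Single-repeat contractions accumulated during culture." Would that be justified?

Real contractions accumulating in culture would raise the fraction of molecules one repeat short. Polymerase slippage produces the same species, so the inference requires the technical contribution to be equal in the founder and passaged samples.

Sampling noise is an unlikely explanation. One nanogram holds about 300 haploid genomes, so the change represents at most about five versus nine molecules per locus per replicate, but a consistent rise across seven loci in triplicate would be hard to attribute to chance. Primers, input, cycling and depth are matched, and no-template controls check for reagent contamination.

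Slippage in the 27 adapter cycles occurs after the identifiers are attached, so consensus calling should remove most of it. Any remainder should be similar, because both datasets use the same enzyme at that stage.

Slippage during barcoding behaves differently. If a repeat is lost while a tagged strand is first being made, all reads descending from it inherit the loss. The consensus then reports a contraction, however many reads are required. This is precisely the stage at which the datasets differ, with Phusion used for the founder and SuperFi II for the passaged cells.

Their shared features do not establish equal slippage. Proofreading removes mismatches at the growing end, whereas a looped-out four-base repeat can leave that end correctly paired. A DNA-binding domain also does not guarantee the same slippage rate in different enzymes and buffers. An extra 1.5 percentage points of barcoding error would produce the whole result in an unchanged cell line, and would be expected to recur across replicates and loci. No such difference has been measured here, but nothing in the design excludes it.

The statement would therefore not be justified, because passage number is confounded with barcoding enzyme. Founder DNA should be rerun in triplicate alongside the passage-40 samples, using SuperFi II throughout, and contractions reported as accumulating in culture only if the increase persists in that matched comparison.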